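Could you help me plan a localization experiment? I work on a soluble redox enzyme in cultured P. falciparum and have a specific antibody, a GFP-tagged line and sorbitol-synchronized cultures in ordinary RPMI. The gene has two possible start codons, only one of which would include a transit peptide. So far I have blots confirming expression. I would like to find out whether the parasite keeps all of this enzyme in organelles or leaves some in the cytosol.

Most people would sensitize the parasites to saponin with about 10 nM KAE609, roughly ten times its growth EC50, and trust the extraction once aldolase disappeared. That dose may be ten to a hundred times too low. Aldolase can escape while other cytosolic enzymes stay behind, which could conceal the very pool you are seeking. Even 100 nM can give partial release of a protein that 1 µM removes completely.

Your RPMI provides the normal sodium you need. Harvest at about 30–34 h after invasion and inspect a smear, because contaminating rings can carry cytosol into the pellet. Test your saponin beforehand, accepting the lot only if aldolase leaves drug-treated cells and stays in vehicle controls.

On the day, set up three matched tubes of roughly ten million infected cells. Incubate them for 2 h with vehicle, 100 nM or 1 µM KAE609. Without removing the drug, bring each to 0.05% saponin. Wash twice in PBS, take up the pellets in 2% SDS and load the same number of parasites per lane.

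Probe for your enzyme, aldolase, EXP2 and soluble organelle lumen markers. You need the last because EXP2, a membrane protein, would remain even if organelles leaked. Divide enzyme by EXP2 in each lane, then divide by the vehicle value to obtain retention.

Draw your conclusion from 1 µM. Loss with intact organelles supports a cytosolic pool, and the remainder is probably organellar or membrane-associated. If aldolase survives, revisit stage and saponin before escalating the drug. Subtracting residual aldolase will not repair the estimate.

The minimum sufficient dose is unknown, and the evidence covers only one enzyme's tagged isoforms. Add concentrations if retention has not levelled off, and ideally demand full release of a version lacking the transit peptide. Finally, image your extracted GFP line with organelle markers, unfixed on poly-lysine within about 15 minutes. Mitochondrial and apicoplast signals can remain visible after 1 µM.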